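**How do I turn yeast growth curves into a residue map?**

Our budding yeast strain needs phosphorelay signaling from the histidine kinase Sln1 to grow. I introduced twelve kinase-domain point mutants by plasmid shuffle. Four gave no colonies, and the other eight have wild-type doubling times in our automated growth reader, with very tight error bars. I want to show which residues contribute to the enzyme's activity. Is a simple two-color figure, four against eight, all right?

**Best answer**

Normal growth curves arise whenever Sln1 sends enough phosphate down the relay to keep the HOG pathway from blocking growth. "Enough" may be far below the wild-type rate. Growth is therefore a downstream reporter with a ceiling, and your eight could include very poor kinases, however tight the error bars or even the Western bands.

To find out, purify the variants and measure autophosphorylation. Sln1 carries a receiver domain, so change its accepting aspartate to alanine in all constructs, including the reference. Add a phosphoacceptor histidine-to-alanine negative control. Incubate equal amounts with [γ-32P]ATP, sampling while reference labeling is linear, then use SDS-PAGE, autoradiography and Coomassie staining. From at least three repeats, fit background-subtracted label per protein against time and divide by the reference slope.

Set a threshold outside the spread of reference preparations. One half is reasonable, though arbitrary. A healthy grower whose confidence interval falls wholly below it identifies an important residue that growth concealed. If one seems entirely dead in the tube, suspect purification damage or poor assay sensitivity.

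Your present figure can address what growth requires. For enzyme activity, mark the eight as undetermined.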